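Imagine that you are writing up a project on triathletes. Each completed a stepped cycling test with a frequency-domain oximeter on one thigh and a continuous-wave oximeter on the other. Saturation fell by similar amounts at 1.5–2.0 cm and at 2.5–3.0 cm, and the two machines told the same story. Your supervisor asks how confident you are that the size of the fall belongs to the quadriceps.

You may want to answer that everything agrees. But every one of those measurements looked through subcutaneous fat, which responds less to exercise than muscle does. Working across several distances deals with a thin pigmented layer. It does not remove millimetres of adipose tissue, and changing machines does not either.

So get out the calipers, even for triathletes, and record adipose thickness at each probe position. Calculate HbT = HbO + HbR and SmO2 = 100 × HbO/HbT. Start each fall from easy pedaling, because leaving rest may change tissue geometry and blood flow, and end it at exhaustion.

Now comes the step that carries the argument. For each pair, estimate b in fall = a + b × thickness, with its confidence interval. Dilution predicts a negative b. Consider sex and fitness as rival explanations, and take no comfort from a null result in a handful of people. Back this up with 100 × (HbT_long − HbT_short)/HbT_short, where positive values suggest layering.

You may end up telling your supervisor that the falls are probably underestimated. Without a muscle-only reference, you cannot say by how much.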